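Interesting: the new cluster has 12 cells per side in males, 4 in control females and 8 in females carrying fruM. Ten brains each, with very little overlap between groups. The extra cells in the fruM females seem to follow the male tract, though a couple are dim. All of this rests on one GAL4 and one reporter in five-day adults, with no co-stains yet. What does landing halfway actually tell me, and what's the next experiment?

Landing halfway tells you that FruM is sufficient to raise the number of labeled cells in a female, but not to the male level in this genotype. Check their second fru allele first. Male-specific Tk-GAL4 neurons are only partly specified in fruM/+ females but fully specified with fruM over the fru4-40 deficiency. Both have one FruM-producing copy, so the reason is unclear, and your cluster may differ.

If yours are already over a deficiency, my best bet for the remainder is doublesex, since these females still make DsxF and lack DsxM, and both can affect neuron number. And with one driver, you can't yet distinguish extra neurons from existing ones that now express GAL4, especially as some are dim.

I'd start the crosses now and do the co-stain meanwhile.

1. If your females are fruM/+, compare them with fruM/fru4-40 females. Include +/+, +/fru4-40 and fruM/fru4-40 males to catch effects of the alleles themselves. Reaching 12 points to the allele combination, while a remaining gap points to another sex difference, possibly dsx acting in these or neighboring cells.

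2. Stain for FruM and Dsx in your three current groups, using a strong nuclear reporter and about ten brains each, counted blind at fixed settings. If the gaps shrink, detection was part of the difference. Dsx in the male cluster supports a role for it, while weak FruM in the fruM females suggests insufficient expression. Repeat the counts with an independent driver if you have one.

3. If the gap persists over the deficiency and the cluster expresses Dsx, compare tra mutant XX flies, which splice both fru and dsx in the male pattern. Reaching 12 would implicate dsx, which you can then test directly in dsx mutants with and without fruM. Add FruM-null males (fruF/fru4-40), where about 8 would fit two additive contributions.

4. To test survival, express p35 in control and fruM females. More cells would indicate that some normally die. No change is inconclusive unless the GAL4 is active before they die, so check it in pupae.

In your existing stacks, see whether the extra four always occupy the same position, which would suggest a distinct FruM-dependent subtype. A shared tract suggests shared lineage, so use single-cell labeling such as MCFO to see their arbors before calling them male-type neurons.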